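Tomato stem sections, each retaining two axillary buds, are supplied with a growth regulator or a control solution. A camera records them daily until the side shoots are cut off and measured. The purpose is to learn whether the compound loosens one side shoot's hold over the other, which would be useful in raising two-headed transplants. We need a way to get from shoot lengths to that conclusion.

Let the leading shoot have length A and the other length B. Their relative growth index is R = A/(A + B), provided A remains the longer.

Under weak inhibition, A and B increase together. The point (A, B) travels near the diagonal, and R stays around 0.5.

Under strong inhibition, only A increases. The point travels along an axis, and R approaches 1. Suppose the leader now arrests at length L, freeing its neighbor. Then R = L/(L + B), which sinks to 0.5 as B approaches L. The point turns a corner and arrives where weak inhibition would have put it.

It follows that no calculation on harvest lengths can distinguish the two cases. Extract both lengths from each day's image, draw every section's route, and compare the proportions of diagonal, axial and cornered routes between treatments. Evidence of a loosened hold is a shift toward diagonal routes.

For cornered routes, R plotted against time will peak and decline. Its value before arrest is a useful supplement, though not a validated correction. This behavior is known from Arabidopsis, and the routes will show whether tomato shares it.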